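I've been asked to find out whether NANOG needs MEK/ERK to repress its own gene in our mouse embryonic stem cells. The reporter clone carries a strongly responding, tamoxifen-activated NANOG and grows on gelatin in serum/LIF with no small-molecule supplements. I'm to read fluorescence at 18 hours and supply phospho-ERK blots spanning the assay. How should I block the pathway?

The ordinary choice is 1 µM PD0325901. That means letting an inhibitor stand for absence, and any signalling that escaped could sustain repression and persuade me that the pathway was irrelevant.

This can happen in 2i medium, where phospho-ERK reappears about eight hours after feeding. Reports are mixed, so it needs checking wherever 2i is used. But that recovery depends on the second drug, the GSK3 inhibitor CHIR99021, and our medium has none. With PD alone in serum/LIF, suppression lasts through 24 hours, which covers my readout, as the requested blots should show.

So I'll take the ordinary route. I'll adapt cells to PD for two passages, pair induced and uninduced wells with and without it, and calculate repression as 1 − (induced/uninduced) across three biological replicates.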